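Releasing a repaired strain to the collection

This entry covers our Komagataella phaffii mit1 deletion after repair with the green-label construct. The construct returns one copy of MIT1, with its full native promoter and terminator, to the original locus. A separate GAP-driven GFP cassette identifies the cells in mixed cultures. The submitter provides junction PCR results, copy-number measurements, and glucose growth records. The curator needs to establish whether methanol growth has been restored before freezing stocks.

Use the standard complementation check. A dosage series with formaldehyde monitoring is needed when GAP is the sole driver of MIT1, because one such copy cannot match the native rise on methanol. In this strain GAP drives only GFP. MIT1 retains its inducible promoter, so that shortage is not expected.

1. Review the junction and copy-number records, and sequence the restored region. This confirms that the isolate matches its map and has no cloning errors.
2. Streak three independent repaired isolates, the wild type, and the deletion. Independent isolates help expose incidental changes from transformation, while the controls define full and absent function.
3. Grow all precultures in the same glucose medium to exponential phase. Cultures of different ages can have different lags for reasons unrelated to the repair.
4. Wash the cells in carbon-free medium. Residual glucose represses methanol genes and can support a little misleading growth.
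5. Inoculate replicate flasks of the usual minimal methanol medium at equal density. Keep volume, temperature, and shaking identical, because methanol growth depends strongly on aeration. Include an uninoculated blank.
6. Read optical density until the wild type levels off, allowing several days. Dilute dense samples into the instrument's linear range so that late growth is not underestimated.
7. Compare lag, exponential growth rate, and final density. Calculate the rate as ln(OD2/OD1)/(t2 − t1). Accept isolates that fall within the wild type's normal variation, provided the deletion fails to grow. If an isolate differs, recheck its genotype and purity.
8. Freeze an accepted isolate in glycerol and file its curves with the construct map. Record it as complemented under the conditions tested, so that later users know what was checked. No additional copy-number variants are required.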